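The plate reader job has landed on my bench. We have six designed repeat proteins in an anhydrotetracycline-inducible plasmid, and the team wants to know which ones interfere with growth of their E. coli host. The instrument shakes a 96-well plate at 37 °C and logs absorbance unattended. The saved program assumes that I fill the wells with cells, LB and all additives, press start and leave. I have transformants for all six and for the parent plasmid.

I need to put a pause in that program. Loading everything together means inducing at inoculation, when anhydrotetracycline can inhibit cells that carry only the parent plasmid. All six proteins would be judged against a depressed baseline, and a real inhibitor could look ordinary. Wells of plasmid-free host would give no warning, because those cells can grow normally at the same dose.

The pause belongs at OD600 0.5 as measured in a cuvette. Wells have a different light path, so my first task is to calibrate the blanked plate readings against our photometer.

Then I will grow three independent overnights per plasmid, along with the bare host in antibiotic-free medium, and dilute them to 0.05 without inducer. When a culture gets to 0.5, I will divide it between two wells, one with anhydrotetracycline at 0.2 µg/mL and one with matching solvent. Slow cultures must get there too, even if that takes several pauses. Readings follow immediately and half-hourly for four hours, with spare wells for dilution if the signal leaves the linear range.

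The software's exponential fit will not suit these flattening curves. I will fix a two-hour endpoint and compute D = log2(endpoint OD / OD at induction), then ΔD = D(induced) − D(uninduced) for each pair. An inhibitor should have a more negative ΔD than the parent plasmid.

Support for 0.5 is slim, and wells are aerated differently from flasks, so I will first overlay the parent's treated and untreated traces. A gap means using less inducer or adding it later, and verifying that protein is still produced. I will also check for filamentation by microscopy, since it skews absorbance, and retest any hit carrying a large fusion partner with a short tag.

Few doublings remain after 0.5, so slow effects may slip past. To gain time, I can try the parent alone at 0.1, 0.25 and 0.5, then adopt the lowest density at which induction changes nothing.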